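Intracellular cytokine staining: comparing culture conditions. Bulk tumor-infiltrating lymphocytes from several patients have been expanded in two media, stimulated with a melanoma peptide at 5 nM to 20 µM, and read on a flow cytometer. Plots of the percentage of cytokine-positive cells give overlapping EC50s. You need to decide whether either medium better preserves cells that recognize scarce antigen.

Extend the dilutions to about 10 pM and compare the lowest dose at which each culture remains positive. In a mixture of clones, the abundant cells set the EC50. Rare, very sensitive ones leave a shallow shelf at low doses, which a short series misses and a single sigmoid smooths over.

Define positivity before acquisition as at least twice the unstimulated percentage, without subtraction, with the next higher doses also passing. Run several unstimulated tubes, and collect enough events to resolve a few percent of the top response. Match cultures for expansion and specific-cell frequency. Dilute further if the last tube is positive. Use a rank test on the endpoints, paired if each patient's cells went into both media.

If the media differ, rule out unequal backgrounds and replot each curve as a percentage of its own maximum. A bigger response stays detectable longer, so credit avidity only if the shelf remains.

This approach has had little validation, so confirm the result on another day. If entire curves shift in parallel, keep using EC50.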